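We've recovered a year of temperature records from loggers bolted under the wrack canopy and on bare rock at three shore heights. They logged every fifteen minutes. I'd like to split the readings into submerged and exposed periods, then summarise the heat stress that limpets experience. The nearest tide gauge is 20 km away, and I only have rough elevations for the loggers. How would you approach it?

I'd use the gauge for the tidal curve and let the temperature records tell you each logger's effective elevation.

1. Put both records in UTC, and use observed water levels, which include surges.
2. Pick 20 or more sunny, calm low tides across springs and neaps. Returning water shows as a sharp drop on bare rock, often several degrees in one or two readings.
3. Fit the elevation for each logger, plus one shared time lag, that best predicts those drops. Canopy signals are muted, so borrow the timing from bare loggers at matching heights.
4. Classify the whole year, flagging 30 minutes either side of each transition as uncertain. As a check, submerged loggers should agree closely.
5. Summarise by height, cover and season, using daily exposed maxima, their 95th percentile, degree hours above a threshold and the longest hot spell. Use your species' threshold if known, or compare 25, 30 and 35 °C.

If the gauge fits poorly, note when the water reaches each logger on a calm spring tide and a neap, and calibrate from that. Swell wets loggers early, so check rough days separately.

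Logger temperature only approximates limpet body temperature. A few summer weeks with limpet mimics (sensors in filled shells) alongside would show how far they differ.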